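Someone mapping DNA methylation would reasonably expect one methyl group to shield a site from a methylation-sensitive enzyme. With Eco72I, however, a site methylated on just one strand is still cut about half the time in an overnight digest. The reason is unknown, but the general point is that an obstacle can reduce a reaction and still let much of it happen.

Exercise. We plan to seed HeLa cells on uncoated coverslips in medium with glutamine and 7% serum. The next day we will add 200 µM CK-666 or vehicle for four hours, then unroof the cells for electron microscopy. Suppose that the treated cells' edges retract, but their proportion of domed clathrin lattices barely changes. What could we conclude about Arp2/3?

Solution. Concluding that it is unnecessary would mean treating an obstacle as absolute without measuring what gets past. CK-666 corresponds to the methyl group, and continued branching to continued cutting, although no common mechanism is implied. If branches persist at lattices, doming could proceed and falsely appear independent of Arp2/3. Retraction shows only that something changed at the edge.

We could therefore conclude very little, especially since cells in 2–10% serum are known to retain abundant branched actin in this drug.

For a sound test, reduce serum to 0.1% for about 18 hours, then apply 200 µM CK-666 for four hours without raising it. Put the vehicle group through the same media, so that the flattening caused by starvation is not attributed to the drug. In the micrographs used to count domes, also record the fraction of lattices touching branched networks. Interpret the dome counts once those networks are present in controls and missing from most treated lattices.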